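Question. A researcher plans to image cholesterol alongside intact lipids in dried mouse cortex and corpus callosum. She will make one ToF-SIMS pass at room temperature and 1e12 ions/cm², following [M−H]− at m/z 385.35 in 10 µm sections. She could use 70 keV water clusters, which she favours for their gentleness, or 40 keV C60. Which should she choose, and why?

Model answer. Preferring the least destructive probe can backfire when it produces so few ions that better survival cannot compensate. This happens for positive m/z 369 in dried brain, where C60 outperforms the softer Ar/CO2 clusters, probably because it excavates more material.

Such an upset requires the gentle beam to be poor at generating the particular ion being measured. Her gentle beam is water, which enhances ionisation, and her ion is negative. For that pairing, water is the established better choice, while C60 gives weak cholesterol signals in grey matter. C60's positive-mode advantage over a different cluster has no bearing on it.

She should follow her preference and use water, which also suits the intact lipids. A reasonable starting point is the negative-mode film optimum of 0.35 eV/u, or about 11,000 molecules per cluster at 70 keV.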